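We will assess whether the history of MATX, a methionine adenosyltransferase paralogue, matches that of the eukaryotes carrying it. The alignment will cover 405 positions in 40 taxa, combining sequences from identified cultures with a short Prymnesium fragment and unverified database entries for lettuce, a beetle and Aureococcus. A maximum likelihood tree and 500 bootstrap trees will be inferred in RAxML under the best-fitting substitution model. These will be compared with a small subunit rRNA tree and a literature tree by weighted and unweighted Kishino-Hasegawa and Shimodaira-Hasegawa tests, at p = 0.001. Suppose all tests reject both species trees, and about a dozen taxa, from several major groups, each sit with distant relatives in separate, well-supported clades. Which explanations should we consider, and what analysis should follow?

The obvious reading would be that MATX has not simply been inherited as a single gene along the species tree. Two explanations need considering: horizontal transfer between eukaryotes, including transfer through endosymbiosis, and ancient duplication followed by loss of different copies in different lineages.

Could poor sequences produce the conflict instead? The lettuce, beetle and Aureococcus entries might come from contaminating organisms, and the Prymnesium fragment may be too short to place reliably. Even one mislabelled sequence can make a topology test reject a species tree. However, these are only four sequences, and about a dozen taxa are misplaced in separate, well-supported clades. If all four were wrong, roughly eight conflicts involving identified cultures would remain. Nor does rejection depend on the Kishino-Hasegawa test's bias towards a tree selected from the same data, since the more conservative Shimodaira-Hasegawa test agrees.

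We will therefore measure how much history is needed to explain the conflict. We will remove the four doubtful sequences, then prune the other misplaced taxa singly and in combination, repeating the inference and tests to find the smallest set whose removal restores compatibility. We will also reconcile the gene tree with each species tree, comparing the transfers required with the duplications and losses needed without transfer, over a range of event costs. Mapping MATX and ordinary MAT across complete genomes will show how long multiple copies would have had to coexist. A sequence nested within an unrelated group would favour transfer, whereas deep clades that each repeat the species relationships would favour ancient paralogy.

The conclusion that MATX's history differs from that of its carriers would hold. Transfer would be the preferred explanation if the alternative requires many ancestral copies and numerous independent losses.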